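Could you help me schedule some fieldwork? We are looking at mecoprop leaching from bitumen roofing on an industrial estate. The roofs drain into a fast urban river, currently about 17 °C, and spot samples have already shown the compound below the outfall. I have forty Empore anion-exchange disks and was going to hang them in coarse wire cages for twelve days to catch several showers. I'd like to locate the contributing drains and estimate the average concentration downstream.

I would treat those as two jobs. Wire cages leave the disks effectively bare, and in quick water they can start breaking down after a week or so. By day twelve you could struggle to process them at all.

1. Locate the drains using bare disks for one to four days around rainfall, scoring only detection.
2. Leave a few spares out longer and examine them. The one-week estimate has little evidence behind it, and the cause is unsettled.
3. For the downstream average, fit 0.2 µm polyethersulfone membranes. Calibrate these covered units in spiked river water at matching speed and temperature, refreshing it before they clear a tenth of the volume.
4. Model collected mass as M(t) = M∞(1 − exp(−kt)). Obtain the sampling rate Rs by dividing the slope up to ln(2)/k by the mean water concentration.
5. Report M/(Rs × t) for each deployment.

Even covered disks reach half their equilibrium load within six days for some herbicides. Unless your slope holds through day twelve, use two successive six-day sets to avoid underestimating.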